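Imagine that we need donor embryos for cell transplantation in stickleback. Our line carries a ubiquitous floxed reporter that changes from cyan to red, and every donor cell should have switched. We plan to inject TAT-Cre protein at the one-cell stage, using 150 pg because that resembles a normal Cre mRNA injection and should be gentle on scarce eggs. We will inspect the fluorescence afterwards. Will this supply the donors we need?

The figure that should catch your eye is 150 pg, an mRNA-sized amount being used for a protein. In zebrafish, TAT-Cre at around 100 pg gives no detectable recombination, and even half a nanogram leaves mostly mosaics. There is simply too little Cre. At about a nanogram, roughly two thirds of carriers are healthy and fully switched, and early development is as good as in controls. So holding back wastes eggs. You can overshoot, too: at 10 ng, expect only about half to stay healthy.

Our stickleback may want a different amount, and even those zebrafish figures could understate the need twofold. We therefore split a clutch among 0.5, 1, 2 and 5 ng and a mock injection. We start from 2 nL at 1 µg/µL for the 2 ng group, adapt the volume to the egg, and inject the cell itself. We score health early and loss of cyan later, since mosaics are red as well, and check a few by PCR for the unexcised allele. Then we make our donors at whichever dose gives the most healthy, cyan-free fish.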